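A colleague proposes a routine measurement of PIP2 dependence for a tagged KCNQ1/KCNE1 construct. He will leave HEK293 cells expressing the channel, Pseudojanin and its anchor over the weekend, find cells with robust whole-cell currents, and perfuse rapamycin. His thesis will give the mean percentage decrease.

The plan misses the loss that precedes perfusion: this enzyme and anchor almost eliminate the current without rapamycin. Seeking robust currents then excludes the hardest-hit cells.

Since labs report different outcomes, he should check his own cultures against dead enzyme plus anchor, matched for DNA and expression time. He should choose fluorescent cells regardless of amplitude and compare drug-free current per unit capacitance at a fixed time after break-in. Equal baselines support his percentages. If the active baseline is lower, he must report it and restrict those percentages to the surviving current.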